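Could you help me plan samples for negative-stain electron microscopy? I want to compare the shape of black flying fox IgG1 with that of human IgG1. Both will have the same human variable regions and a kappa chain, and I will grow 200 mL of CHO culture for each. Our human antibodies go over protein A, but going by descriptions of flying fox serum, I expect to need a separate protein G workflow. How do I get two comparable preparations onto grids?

You can prepare both on protein A, which also removes a handling difference from your comparison. Although serum IgG in this bat family can favour protein G, your recombinant IgG1 purifies on either resin. Its Fc likely owes this to sharing most of the resin contacts found in human IgG1.

Give each antibody its own column to prevent carryover. Apply the clarified medium, save what runs through, and wash with 25 mM Tris, 25 mM NaCl, pH 7.4. Elute with 100 mM sodium acetate, 150 mM NaCl, pH 3.0, confirming that value with a meter because acetate buffers poorly there. Neutralise promptly.

A reducing gel should show chains at about 50 and 25 kDa. Include the flow-through, since clean product does not tell you how much escaped. Then run both antibodies through size exclusion in the same buffer, where the bat protein elutes like the human one.

Should you add another species later, compare recovery on small columns of both resins first. For this pair, make your grids from the fresh monomer peaks of the protein A preparations.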